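Passing a contaminant filter does not make an archaeon a resident

Archaeal sequences, including methanogens, turn up in DNA extraction blanks. This happens in 16S amplicon sequencing of the deep subsurface, where methanogens are just what you expect to find. The usual approach is to delete published contaminant genera and trust the remainder, especially organisms that fit the site chemistry. That risks reporting a resident population, and its metabolism, from DNA that was never in the habitat. Be alert whenever a conclusion from low-biomass samples rests on archaea and you have no sequenced controls able to detect them.

An unlisted taxon survives a list-based filter whatever its origin, so survival cannot show that it is indigenous. Filtering also enlarges its share: removing a quarter of the reads raises every remaining proportion by a third.

A possible explanation for the archaea in blanks is that they are laboratory contaminants, overlooked by lists compiled with bacteria in mind. Alternatively, they could be carried over from real samples.

Before calling archaea resident, sequence a few extraction and no-template blanks, even without visible PCR product, using the same reagent lots and the same archaea-detecting primers as for your samples. Archaeal primers pick up archaea in controls, as do V4V5 primers designed to amplify both bacteria and archaea. Compare exact sequence variants and their counts between blanks and samples before filtering.

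For new sampling, the first thing to try is extending those controls to every step, including field blanks and any drilling or service water. How well this separates resident from contaminant archaea is uncertain. Single-nucleotide comparison and SourceTracker, with controls as sources, are both workable for bacteria, though not known to outperform list filtering.

The organisms found in controls differ from project to project, so someone else's blanks cannot stand in for yours. It is uncertain whether contaminant archaea reach misleading levels in actual samples, or how far the problem extends to other habitats. Run the same check on any low-biomass material where archaea matter to your conclusion.

Call a variant a probable resident when it recurs in samples and is absent from both laboratory and field controls. If it is comparably represented in blanks, or you have no suitable controls, report its origin as unresolved, however well it fits the chemistry.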